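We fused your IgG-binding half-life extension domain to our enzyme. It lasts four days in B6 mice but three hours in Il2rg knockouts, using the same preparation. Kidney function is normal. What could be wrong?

The likeliest problem is that your Il2rg knockouts have almost no IgG for the domain to bind. Without the common gamma chain, mice have very few mature B cells and make little antibody. The domain extends half-life by riding on circulating IgG, which provides both bulk and FcRn recycling. Without that carrier, the fusion clears much like the bare enzyme, even with healthy kidneys. Four days in B6 mice tells you the preparation is fine.

The quickest check is a total mouse IgG ELISA on serum from both strains. Expect roughly 1 to a few mg/ml in B6 and very little in the knockouts.

To fix it, supply the carrier. I'd start with 5 to 10 mg of purified polyclonal mouse IgG per mouse intraperitoneally the day before dosing, then repeat about weekly, adjusting to trough levels. Compare supplemented knockouts, untreated knockouts and B6, sampling at about five minutes and 3, 24, 48 and 96 hours. Restored persistence confirms the explanation. An irrelevant monoclonal is a more defined alternative, provided the domain binds that subclass. Human IVIG is cheaper if the domain binds human IgG, but avoid doses around 1 g/kg or above, which saturate FcRn and speed clearance. Give your control groups the same IgG.

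If restoring IgG doesn't help, check the strain background. NSG and NOG mice can clear some antibodies, particularly human IgG1, unusually quickly through Fc gamma receptors. Following labelled IgG alone will show whether the carrier itself is disappearing, and an Fc-silenced carrier that retains FcRn and domain binding should help. If the carrier persists but the enzyme doesn't, incubate the fusion in each strain's plasma at 37°C and blot for cleavage, which would call for a different linker.

If adding IgG would interfere with your experiment, switch to an albumin-binding domain or a direct albumin or silent Fc fusion, none of which needs endogenous antibody.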